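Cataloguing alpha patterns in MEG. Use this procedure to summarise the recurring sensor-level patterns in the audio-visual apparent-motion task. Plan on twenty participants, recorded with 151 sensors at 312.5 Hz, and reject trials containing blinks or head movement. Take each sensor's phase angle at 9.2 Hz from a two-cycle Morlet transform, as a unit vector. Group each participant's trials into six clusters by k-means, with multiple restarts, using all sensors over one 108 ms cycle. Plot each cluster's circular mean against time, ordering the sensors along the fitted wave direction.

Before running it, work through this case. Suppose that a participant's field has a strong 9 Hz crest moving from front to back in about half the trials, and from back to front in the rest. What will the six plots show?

The plots will show clear diagonal phase bands, with roughly three clusters representing front-to-back travel and the rest back-to-front travel. Because sensors are ordered along each fitted direction, read the direction from that ordering.

Opposite directions give opposite phase gradients, which k-means readily separates, so they do not cancel in the means. The extra clusters mainly divide each direction by crest timing. Discarding amplitude could mislead if the signal were weak or stationary, but here a strong crest really moves through the field. The same wavelet is applied at every sensor, preserving their relative delays, so the bands reflect that movement.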